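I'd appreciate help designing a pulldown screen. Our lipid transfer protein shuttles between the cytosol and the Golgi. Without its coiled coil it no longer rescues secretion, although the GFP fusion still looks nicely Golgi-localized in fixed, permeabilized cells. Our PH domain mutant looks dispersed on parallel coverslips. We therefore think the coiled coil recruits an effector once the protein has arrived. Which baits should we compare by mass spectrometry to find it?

Fixed, permeabilized cells can lose soluble protein, making weak targeting look normal even beside a dispersed mutant. Your deletion may simply reach the Golgi poorly.

Before choosing baits, image live cells at near-endogenous expression. Mask the Golgi with an independent marker and calculate 100 × Golgi GFP / whole-cell GFP from background-subtracted sums. If the deletion matches wild type, compare those two baits. If it falls well short, investigate recruitment first.

Processing can also erase real targeting, and findings vary between labs, so check every construct both live and fixed, including the PH mutant.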